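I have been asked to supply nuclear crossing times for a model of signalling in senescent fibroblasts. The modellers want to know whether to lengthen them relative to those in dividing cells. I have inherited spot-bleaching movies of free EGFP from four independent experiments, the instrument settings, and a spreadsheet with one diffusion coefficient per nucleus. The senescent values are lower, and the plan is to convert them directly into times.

Crossing time scales as distance squared over D, so any bias in D goes straight into their model. If a few percent of the EGFP moves slowly, it will sit in the beam, bleach deeply and depress a single fitted D even though the rest is as fast as ever. Some labs see such a pool and others do not, so I need to look in these cells.

First I will trace each nucleus and give it no-flux boundaries. Each pool follows ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, starting uniformly at 1 − f and f, with f the slow fraction.

Next I will simulate the recorded bleach and imaging delay, tuning the bleaching rate k to the first post-bleach profile. Ignoring movement during the bleach also lowers D, and that image alone cannot initialise both pools. I will sum the pools over the measured region and normalise like the data, adding imaging losses only if they remain uncorrected.

For each condition I will run least squares with f = 0, then free f and both coefficients, keeping the whole tail. I will try several starts around 50 µm²/s, 1 µm²/s and f = 0.05.

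The deciding evidence is the residuals averaged across nuclei, especially early on. The second pool stays only where it removes a reproducible mismatch. If its coefficient wanders, I will share it across nuclei and see whether my conclusions survive fixing it at 0.5 and 1 µm²/s.

Then I will compare fast D and whole-nucleus, pre-bleach f separately, resampling experiments for intervals. If correlation spectroscopy is available, I will cross-check, since a bleaching estimate two to three times lower would cast doubt on my model.

If only f differs, the modellers should keep the same D for bulk crossing times. I will label f as descriptive, because photophysics or anomalous diffusion could imitate it.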